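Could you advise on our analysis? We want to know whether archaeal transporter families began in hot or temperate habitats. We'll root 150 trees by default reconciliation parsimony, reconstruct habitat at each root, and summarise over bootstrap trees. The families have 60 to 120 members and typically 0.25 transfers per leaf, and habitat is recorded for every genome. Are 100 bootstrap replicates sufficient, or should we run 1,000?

Every replicate will pass through the same step, which orients a much-rearranged history by minimising its event costs. Resampling measures scatter, so if that step leans one way, more replicates only describe the leaning more precisely.

Here it does lean. Under heavy transfer, reconciliation tends to root near the tips, and errors in reconstructed trees cost it further accuracy. A few sequences stranded beside a false root can weigh heavily in the reconstruction, so their present habitat may be reported as the ancestral one, even with high bootstrap support.

Change the rooting before buying more replicates. Apply minimal ancestor deviation (MAD) to each family's best tree, then reconcile it to count transfers. Keep MAD wherever there are more than roughly 0.05 per leaf, which will probably mean most families. For the remainder, root by reconciliation with loss 1, duplication 2 and transfer 5. That beats the default transfer cost of 3, even amid frequent transfer, though not by enough to save your typical family. Then start with 100 replicates, retaining their branch lengths and rooting each by its family's chosen method.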